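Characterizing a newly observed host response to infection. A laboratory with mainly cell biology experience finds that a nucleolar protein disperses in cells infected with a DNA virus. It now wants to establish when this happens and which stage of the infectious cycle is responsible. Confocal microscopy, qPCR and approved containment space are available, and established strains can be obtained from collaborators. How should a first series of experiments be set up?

Start with a synchronized time course, then use inhibitors to narrow down the stage. Infect cells on coverslips with one well-characterized strain at an MOI of 3 to 5, adsorb for an hour and wash. For a fast virus such as HSV-1, fix infected and mock cells at 2, 4, 6, 8, 12 and 24 hours. Extend to 48 hours for adenovirus or 96 for cytomegalovirus.

Fix in 4% paraformaldehyde and stain for your protein, a viral marker and a second nucleolar protein such as fibrillarin, which distinguishes selective release from general nucleolar breakdown. Score at least 100 infected cells per condition, blinded and at fixed settings, in three independent infections. Measure viral DNA by qPCR in parallel, and blot for your protein to separate relocation from degradation.

Next, choose the earliest time with clear dispersal and compare untreated virus, UV-inactivated virus and a suitable DNA replication inhibitor, including drug-only controls. Dispersal with inactivated virus suggests entry or virion components. Dispersal that needs live virus but survives the inhibitor points to immediate early or early expression. Prevention by the inhibitor could implicate replication or late events, or possibly just the drop in total viral RNA from having fewer templates. A polymerase-null virus shares that ambiguity, so in that case test a nonreplicating mutant that still transcribes abundantly, such as ICP4-deficient HSV-1, and compare spike-in-normalized viral RNA across conditions. If the protein still disperses, replication is not strictly required. Verify both treatments by viral staining and qPCR before requesting existing mutants from collaborators.

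Include an isotype control on infected cells, because herpesvirus Fc receptors can bind rabbit antibodies and mimic relocalization.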